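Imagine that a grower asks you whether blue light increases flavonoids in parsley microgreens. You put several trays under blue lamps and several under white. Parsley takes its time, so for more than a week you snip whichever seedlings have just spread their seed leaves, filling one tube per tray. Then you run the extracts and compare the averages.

You might announce that blue light stimulates flavonoid production when it merely changed how many seedlings finished late. Stragglers can differ chemically from early seedlings more than your treatments do, and can respond differently too.

So define early and late windows beforehand, and give every tray two tubes. Dry, weigh and assay each. Model light, cohort and their interaction, with tray as a random effect. Compare early with early and late with late, and report their shares.

Our slender evidence comes from salted melon, so pilot both parsley groups before ever combining them.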